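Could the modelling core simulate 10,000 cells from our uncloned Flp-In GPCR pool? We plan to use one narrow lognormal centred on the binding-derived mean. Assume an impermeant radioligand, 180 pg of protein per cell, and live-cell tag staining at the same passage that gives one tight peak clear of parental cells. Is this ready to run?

You are building individual cells from a bulk figure, which misleads when the average conceals very unequal shares. In some Flp-In pools, resistant cells range from receptor-negative to very bright, and a narrow model then overcounts potential responders while understating their receptor numbers.

For that to happen, there must be negatives or a broad spread, and your staining condition excludes both. It also covers the same passage and surface compartment as the binding. A single narrow distribution is appropriate, so we can go ahead. We will set the mean to 0.602 × Bmax × 180, with Bmax in fmol/mg, and take the width from your peak.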